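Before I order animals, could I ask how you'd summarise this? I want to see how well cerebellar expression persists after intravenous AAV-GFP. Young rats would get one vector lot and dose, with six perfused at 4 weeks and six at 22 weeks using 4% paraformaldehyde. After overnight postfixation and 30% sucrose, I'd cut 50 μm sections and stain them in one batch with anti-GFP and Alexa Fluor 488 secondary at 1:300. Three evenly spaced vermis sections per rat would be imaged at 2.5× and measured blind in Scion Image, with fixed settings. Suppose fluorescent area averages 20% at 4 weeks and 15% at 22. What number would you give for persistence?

Your measurement counts pixels whose green fluorescence exceeds a threshold, so it's worth asking what would pass that threshold without any GFP. Fixative autofluorescence and nonspecific antibody binding should be similar at both times, while lipofuscin accumulates with age, including in Purkinje cells, and could flatter the later group.

For background to change the story, it would have to be large. If it covered 2% of the area in both groups, your ratio would move from 75% to 72%. If it covered 3% in the older group alone, you would have 60%. Your older rats will still be only about six months old, when lipofuscin is modest and granular, and at 2.5× it should be faint beside antibody-amplified GFP. With a sensible threshold, I'd expect a GFP-free cerebellum to score near zero, far short of 15%. Stained sections from an uninjected rat at each age would confirm that and set the threshold.

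The other consideration is what area represents. A pixel counts the same whether it is just above threshold or very bright, so area doesn't track GFP quantity proportionally. The cerebellum also grows over this interval. Growth would explain the whole fall if section area increased by a third while labelled area stayed fixed, but labelled dendrites tend to expand with the tissue, making partial dilution more likely. Recording absolute labelled area and total section area from the same images will let you check.

I'd report about 75% persistence of GFP-positive area fraction at 22 weeks relative to 4 weeks, a fall of five percentage points, with an interval based on the six rats per group. That supports substantially sustained expression, although it doesn't mean that a quarter of the transduced cells or vector genomes were lost.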